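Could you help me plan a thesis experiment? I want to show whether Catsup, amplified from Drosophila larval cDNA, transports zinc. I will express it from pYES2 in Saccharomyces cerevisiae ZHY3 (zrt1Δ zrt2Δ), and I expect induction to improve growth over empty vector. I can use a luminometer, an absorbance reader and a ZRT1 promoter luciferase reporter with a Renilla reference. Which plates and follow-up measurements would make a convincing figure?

Expect induction to make growth worse. Catsup releases organellar zinc into the cytosol, and the excess slows even ZHY3. If you require improved growth, you will mistake a working transporter for an inactive or nonspecifically toxic protein. Build the figure around rescue by the cell-permeable chelator TPEN.

1. Spot 10-fold dilutions of the Catsup and empty-vector strains side by side on galactose/raffinose plates with nothing added, with 20 µM TPEN, or with 3 mM ZnCl₂. These concentrations work, although they may not be optimal. Add a non-inducing dextrose plate and incubate everything at 30 °C.

2. Compare the Catsup spots across plates, which is the comparison that matters most. They should themselves grow better on TPEN, since a gap can also close through inhibition of the control. Zinc should worsen them selectively. Together, these responses point to zinc excess. Rescue by zinc would suggest secretory depletion instead, and no help from either would call for checking expression and comparing a transport-dead mutant.

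3. Grow both strains, carrying the reporter, in liquid dextrose medium to OD 0.4, then in induction medium to OD 1, and make lysates. Read luciferase with matched protein and normalize to Renilla. Zinc represses the ZRT1 promoter, so expect Catsup to lower the signal by slightly more than half, indirectly indicating more cytosolic zinc.

4. Assay alkaline phosphatase with p-nitrophenyl phosphate at 405 nm, using about 2 µg of protein per reaction. Expect less activity, an indirect sign of reduced secretory zinc. That apparent depletion is not what limits growth, and neither lysate assay alone can identify the limiting pool.

5. Add zinc back to TPEN plates, because TPEN binds other metals too. Include a transport-dead mutant expressed at a similar level to distinguish transport from the burden of making the protein.

Leave the protein's location in yeast out of your conclusion, as growth cannot establish it. Lead with the plates, and describe TPEN rescue plus zinc sensitivity as consistent with Catsup transporting zinc into the cytosol.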